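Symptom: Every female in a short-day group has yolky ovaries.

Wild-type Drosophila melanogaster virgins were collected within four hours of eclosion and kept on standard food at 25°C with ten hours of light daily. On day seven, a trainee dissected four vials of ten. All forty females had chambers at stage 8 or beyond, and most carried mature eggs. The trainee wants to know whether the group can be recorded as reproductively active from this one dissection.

Diagnosis: Check the holding temperature first. A single dissection is hard to interpret when newly eclosed females have been kept near 11°C under short days. In those conditions, yolk can appear in roughly half within two weeks, become scarce near three weeks, and return by six to nine weeks while the flies are still cold. Finding the period of deepest arrest then takes a series of samples for each strain.

These females were kept at 25°C. Short days do not induce ovarian dormancy at that temperature, and healthy, fed females should all have yolk after a week. Virgins also tend to retain mature eggs. The straightforward reading is correct.

Action: Record the group as reproductively active, with 40 of 40 females positive on day seven. Give the counts by vial, the temperature, the light schedule and the criterion of at least one chamber at stage 8 or beyond. Note the mature eggs as the most advanced stage. No further time points are needed, and the result gives no reason to suspect the stock or the light timer.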